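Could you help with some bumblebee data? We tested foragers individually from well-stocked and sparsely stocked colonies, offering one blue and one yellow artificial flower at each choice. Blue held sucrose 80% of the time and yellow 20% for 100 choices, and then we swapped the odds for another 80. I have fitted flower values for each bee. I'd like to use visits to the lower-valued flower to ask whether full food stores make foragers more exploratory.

Your bees had 100 choices in which to settle on blue. After the swap, the lower-valued flower will usually be that same blue one, so a bee with a stronger habit will look more exploratory. Discarding early visits is no cure, because habit can persist long after values cross.

Confirm each bee's original favourite, then calculate three rates, keeping their denominators:

1. Find how often she takes the lower-valued flower on the plateau before the swap. This is the cleanest measure, since habit and value agree.
2. Find how often she takes her original favourite after the swap when it is valued lower.
3. Find how often she takes the other colour after the swap when that is valued lower. Expect few such trials, and remember that quick relearning also raises this rate.

If full stores make choice more random, scores should rise both before and after the swap. A rise in the second rate alone, especially with runs of empty visits, suggests habit or slow relearning. These checks are not a validated correction, so see whether they separate simulated bees differing only in habit from ones differing only in randomness.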